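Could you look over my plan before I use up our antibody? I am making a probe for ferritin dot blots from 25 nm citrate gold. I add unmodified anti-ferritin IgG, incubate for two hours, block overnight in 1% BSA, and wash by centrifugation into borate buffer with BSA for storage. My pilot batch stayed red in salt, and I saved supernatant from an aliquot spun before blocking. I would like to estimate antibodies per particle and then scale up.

Your plan is sound. Adsorption becomes a concern when gold is backfilled overnight with excess PEG-thiol, which can leave no detectable antibody after washing. In that setting, a sulfur-terminated PEG linker saves about half the input, although results differ among labs and need checking locally. You block with BSA and add no thiol reagent, so you can adsorb as usual.

1. Keep the pH and antibody input that gave you a stable pilot.
2. Assay IgG in the saved supernatant against standards in the same buffer. Include a tube without gold to account for losses to plastic.
3. Subtract unbound IgG from the input and divide that mass by 150,000 g/mol.
4. Divide by the moles of particles in that aliquot, using the starting gold's absorbance at 450 nm and an extinction coefficient of 1.1 × 10⁹ M⁻¹ cm⁻¹. Label the result as estimated loading before blocking.
5. Test the washed probe on a ferritin dilution series, with BSA-only gold as the negative control.

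If the spots are specific, scale up at the same concentrations and ratios.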